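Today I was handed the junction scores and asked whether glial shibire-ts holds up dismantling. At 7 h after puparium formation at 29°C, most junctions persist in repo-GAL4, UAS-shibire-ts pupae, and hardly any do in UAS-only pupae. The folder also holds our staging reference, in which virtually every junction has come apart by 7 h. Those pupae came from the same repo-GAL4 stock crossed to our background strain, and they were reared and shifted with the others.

I would distrust the UAS-only comparison if the driver stock arrested junctions by itself, as repo-GAL4 sometimes does. But the staging pupae carry this very driver without shibire, had the same treatment and dismantled on time. There is no driver background to inflate the difference here. I will go ahead and subtract the UAS-only arrested proportion from the experimental one, with a confidence interval that treats each pupa as the unit. I can report that expressing shibire in glia holds up dismantling at 7 h.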